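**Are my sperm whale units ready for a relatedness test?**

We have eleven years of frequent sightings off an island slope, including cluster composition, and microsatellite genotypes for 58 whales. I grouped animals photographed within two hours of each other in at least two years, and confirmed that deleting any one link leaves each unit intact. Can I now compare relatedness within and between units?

Check each year first. Those links only accumulate, so merging units, or matrilines often apart, can become joined many times over and pass your deletion test.

Calculate yearly half-weight indices: twice a pair's days clustered together, divided by their summed days identified. Where eigenvector-based modularity exceeds roughly 0.3, follow the subsets' days together and apart across years. A sustained climb from separation to near-constant company means keeping both original units and recording the merger. Mere fluctuation means one unit with labelled modules. No cutoff is validated, so test relatedness both pooled and split.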